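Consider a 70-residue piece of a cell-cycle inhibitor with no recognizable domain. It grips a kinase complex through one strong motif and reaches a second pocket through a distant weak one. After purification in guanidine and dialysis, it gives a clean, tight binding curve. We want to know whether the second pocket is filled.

Let Ka be the anchor's dissociation constant and E the ratio of doubly bound to anchor-only complexes. Binding counts both states, so Koverall = Ka/(1 + E). Pocket occupancy counts one, giving approximately Kc = Ka/E for competition at low saturation. As E vanishes, Koverall merely approaches Ka, while Kc soars. Thus, if guanidine lastingly disrupts structure that aligns the motifs, overall binding hides most of the damage.

Therefore purify cold without denaturant, titrate against a pocket-specific probe, and check that Kc approaches Koverall. Such structure is inferred from limited evidence, so compare both preparations.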